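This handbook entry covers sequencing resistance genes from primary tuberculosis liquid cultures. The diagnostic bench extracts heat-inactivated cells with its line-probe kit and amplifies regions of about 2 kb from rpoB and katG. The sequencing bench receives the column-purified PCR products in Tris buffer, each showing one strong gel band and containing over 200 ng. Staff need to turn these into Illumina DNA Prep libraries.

1. Confirm what the tube contains. Genomic DNA taken straight from alkaline lysis needs precipitation, bead clean-up and a compatibility pilot, because reagents differ in whether their extracts can be tagmented. These tubes contain purified amplicons, which were made double-stranded after lysis, so that concern does not apply.
2. Quantify by fluorescence and dilute to the kit's input range, because concentration is a sound guide for this material.
3. Prepare libraries as usual, since further purification would only lose DNA.
4. Check library concentration and fragment size before pooling, to catch ordinary preparation failures.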